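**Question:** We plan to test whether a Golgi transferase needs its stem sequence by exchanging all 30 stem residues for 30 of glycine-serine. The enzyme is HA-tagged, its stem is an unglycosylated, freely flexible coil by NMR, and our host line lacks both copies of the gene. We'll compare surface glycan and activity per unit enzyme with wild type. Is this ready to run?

**Best answer:** Most people would ask about endogenous enzyme masking a defect, but your knockout settles that.

The subtler issue is whether an edit removes a second property, whose loss then inflates the importance of the first. A mutation used to stop the kinase BRAF pairing also weakens its binding to some inhibitors, exaggerating how much their effects depend on pairing.

For a stem swap to mislead through length, the replacement must have a different reach per residue. That happens with helical stems, where a count-matched linker can be too long, and you should judge from the best of a series including a half-length version. Your stem, however, is already a flexible coil. There is no helix to lose, and 30 residues will offer about the same reach as before. Run the matched replacement as planned.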